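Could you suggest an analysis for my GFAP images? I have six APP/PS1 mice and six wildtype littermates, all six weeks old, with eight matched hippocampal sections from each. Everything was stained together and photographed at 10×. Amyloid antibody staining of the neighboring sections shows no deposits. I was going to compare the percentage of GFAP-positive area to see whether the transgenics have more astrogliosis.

Go ahead with percent area. It can mislead once plaques accumulate, because GFAP may rise around them while falling elsewhere. Reports of that pattern are mixed, and in older mice you would check by also measuring large clusters separately. Your mice have no deposits for astrocytes to gather around.

Apply one fixed threshold, and inspect the masks over the originals. For each mouse and outlined region, divide summed positive area by summed region area and multiply by 100. Then compare genotypes, treating each mouse as one observation and accounting for litter.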